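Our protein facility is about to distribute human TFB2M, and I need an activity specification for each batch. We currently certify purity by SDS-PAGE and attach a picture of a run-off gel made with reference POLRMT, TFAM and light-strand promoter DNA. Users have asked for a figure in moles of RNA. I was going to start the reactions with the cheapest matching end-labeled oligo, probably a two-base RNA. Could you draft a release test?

Pay for one more base and specify the 5′-phosphate-labeled trimer matching +1 to +3. Despite its three identical bases, it primes efficiently. The two-base RNA slips and forms dead ends, while the better-anchored-looking +2 to +4 trimer is a weak primer. With either, your certificates would probably understate activity.

1. Qualify the primer yourself, since the evidence is only qualitative. Require no ladder with just the repeated nucleotide, efficient single addition with just the +4 nucleotide, and correctly sized run-off with all four unlabeled NTPs.
2. Set up reference reactions at about 100 nM DNA and 1 µM each of POLRMT and TFB2M. Fix primer on its yield plateau, in excess over product, and TFAM at its optimum.
3. Assay dilutions of each batch beside the reference, so that saturation cannot conceal inactive protein. Quench within the linear period, generally 5–15 minutes.
4. Count whole lanes, including leftover primer. Multiply the run-off fraction by the moles of primer supplied.
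5. Certify that value as moles of primed RNA, stating the time and conditions.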